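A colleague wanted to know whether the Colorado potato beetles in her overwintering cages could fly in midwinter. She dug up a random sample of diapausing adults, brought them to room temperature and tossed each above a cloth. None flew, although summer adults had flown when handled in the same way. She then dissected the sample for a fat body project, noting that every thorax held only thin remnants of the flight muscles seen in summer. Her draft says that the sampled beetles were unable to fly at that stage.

The question for a reviewer is whether these beetles could not fly or merely did not. Dormant beetles with sound flight muscles can ignore a toss altogether, as happens in darkling beetles that shelter from rain. For those, a wet earthen tile surrounded by water is the better test, since it makes them want to leave and prevents them from walking away. A row of failed tosses would not have supported her sentence without further evidence.

Her dissection notes provide that evidence. The same individuals that failed to fly had wasted flight muscles, judged against summer adults. Some diapausing beetles do lose these muscles, and no change of stimulus can draw flight from an animal without the means to power it. The ordinary reading of her toss test is right, and no further assay is needed.

I recommend keeping the conclusion as written. She should report the number tossed, the room temperature and the muscle observations together, and continue to limit the claim to the stage sampled, since the muscles can regrow after diapause.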